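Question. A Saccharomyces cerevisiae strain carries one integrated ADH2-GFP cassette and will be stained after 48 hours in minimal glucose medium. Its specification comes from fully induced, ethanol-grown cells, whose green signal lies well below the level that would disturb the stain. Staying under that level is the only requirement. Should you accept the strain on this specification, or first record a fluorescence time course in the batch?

Model answer. Variable copy number is no concern, since the cassette is a single integrant.

The specification does describe cells with a different feeding history, and physiology often outlasts the diet that shaped it. Here, cells that have exhausted glucose in minimal medium express ADH2 about thirtyfold less than ethanol-grown cells. That misleads anyone who needs high output, and is why SSA1 is preferred for two-day production.

This decision, however, depends only on a ceiling. The strain passes at full induction, and a weaker signal passes more comfortably. The drop will probably occur, but cannot reverse the verdict. Accept the strain on its specification, omit the time course, and stain at 48 hours.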